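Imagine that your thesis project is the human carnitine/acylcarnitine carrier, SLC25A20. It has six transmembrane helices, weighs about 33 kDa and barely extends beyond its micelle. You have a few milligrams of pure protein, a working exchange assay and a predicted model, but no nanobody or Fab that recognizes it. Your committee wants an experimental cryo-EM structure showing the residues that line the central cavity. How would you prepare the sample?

Most people would insert BRIL and add its Fab. Yet a junction drawn as one continuous helix can still bend, leaving a sharp Fab beside a blurred carrier. A stiffer complex of the same weight can reveal side chains.

To build one, start from the nanobody that binds uncoupling protein 1 between helices 4 and 5. Establish that your matching loop is about as long, poorly conserved and safe to mutate. Superpose the two proteins and exchange the full epitope, some 20 residues, where their backbones coincide. Maintain the register and use no linkers. Then recreate the donor's nearby contacts, because the loop needs its surroundings to hold its shape.

Next, enlarge the nanobody. Transfer the Fab-contacting framework residues from TC-Nb4, sparing the antigen contacts, so that the universal NabFab binds. Add the anti-Fab nanobody to stiffen the elbow, and freeze once all four coelute.

Success across the family remains unproven. Measure expression and exchange against wild type, judge pilot maps by the carrier's helices, and never describe the grafted loop as native.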